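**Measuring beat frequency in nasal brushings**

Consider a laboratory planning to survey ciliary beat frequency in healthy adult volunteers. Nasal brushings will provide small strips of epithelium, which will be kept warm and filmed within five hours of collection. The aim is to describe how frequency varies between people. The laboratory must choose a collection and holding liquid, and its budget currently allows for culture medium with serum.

Short frequency measurements may need much less than culture does. Fresh mouse trachea maintains its frequency for twelve hours in warm sodium chloride, potassium chloride and glucose, comparably to complete medium, although it stops beating in saline alone. This finding is preliminary and does not extend to human cells. It makes the mixture a cheap, defined candidate to test.

Prepare 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. Collect directly into it, hold at 37.5 °C without added CO₂, and image in about 100 µL. Keep volumes small and washing light. Trachea may provide its own calcium, magnesium and buffering, and a sparse brushing might not do the same.

Divide several donors' samples between this solution and L-15 with 10% fetal bovine serum. At collection and at five hours, record frequency, the number of beating cells and bead movement. Frequency alone can conceal damage, since scattered survivors may beat normally. This comparison detects large shortfalls without identifying their cause.

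Film all volunteers' samples at a consistent interval after collection. Choose complete medium if the mixture is consistently inferior, and adopt the mixture if both portions remain healthy and agree.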